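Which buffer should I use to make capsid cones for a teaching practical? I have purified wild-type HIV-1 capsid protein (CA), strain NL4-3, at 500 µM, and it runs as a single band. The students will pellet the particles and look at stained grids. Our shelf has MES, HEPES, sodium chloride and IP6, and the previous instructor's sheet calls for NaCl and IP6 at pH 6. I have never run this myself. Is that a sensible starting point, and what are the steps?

Most people would start with NaCl and IP6 at pH 6, and for your protein that is the right choice.

That recipe causes trouble when it is carried over to HIV-2 CA, which generally stays unassembled in NaCl, even at 3 M with IP6. That protein calls for 1 M glutamate, and for pH 7.0 because acid gives it mostly spheres. Yours is HIV-1 CA, which needs no glutamate and makes cones with IP6 in mildly acidic buffer. Follow the sheet. If it gives no amounts, these are reasonable starting values.

1. For each 100 µL reaction, combine 5 µL of 1 M MES at pH 6.0, 2 µL of 5 M NaCl, 10 µL of 50 mM IP6 adjusted to pH 6.0, and 33 µL of water.
2. Finish with 50 µL of your protein, for 250 µM CA. Prepare a blank with storage buffer in its place.
3. Keep both tubes at 37 °C for an hour and look for a rise in absorbance at 350 nm.
4. Before spinning, leave 3.5 µL on a grid for 90 seconds. Have trained staff wash and stain it with 2% uranyl acetate.
5. Save a little of the total, then centrifuge the remainder for ten minutes at 16,000 × g at room temperature. Keep the supernatant and rinse the pellet in the full assembly buffer.
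6. Compare the three fractions on a gel.
7. Have the students sort 50 or more particles by shape, using several areas because grids load unevenly. This also shows whether the pellet holds ordered shells or merely aggregate.

Labs have had mixed results with the salt preferences of these proteins, and the evidence covers few isolates, so rehearse once with your batch. If the grid shows cones, the practical is ready.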